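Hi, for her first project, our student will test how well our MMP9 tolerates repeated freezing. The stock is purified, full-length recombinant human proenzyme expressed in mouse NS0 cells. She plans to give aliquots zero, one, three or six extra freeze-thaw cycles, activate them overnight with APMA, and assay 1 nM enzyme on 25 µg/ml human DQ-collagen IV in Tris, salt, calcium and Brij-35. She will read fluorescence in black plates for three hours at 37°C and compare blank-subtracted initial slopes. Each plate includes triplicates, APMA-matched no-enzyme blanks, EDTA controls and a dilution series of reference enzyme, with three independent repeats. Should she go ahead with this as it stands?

We need the slope to be measurable and proportional to surviving enzyme, so we start with the amounts. Collagen IV is roughly 500 kDa, making 25 µg/ml about 50 nM, with several potential cleavage sites per molecule. At 1 nM enzyme, even a few cleavages per enzyme per hour would give around 10 nM of cut sites in three hours. That rate is a guess, and MMP9 is slower on collagen IV than on gelatin, but this is soluble, heavily labelled material at 37°C, and nanomolar fluorescein is readily detected. If cleavage is much faster, initial slopes avoid substrate depletion. The reference dilution series will show on every plate whether 1 nM falls within the useful range.

Next we consider activation. Overnight APMA is a normal treatment for human proMMP9, which activates slowly. If she activates at around micromolar enzyme with 1 mM APMA, dilution to 1 nM leaves only about 1 µM APMA, and the matched blanks account for its effect on background. Any autolysis during activation is shared by the zero-cycle aliquot. Because freezing comes first, she measures how much activatable enzyme survives, which is what matters for a proenzyme stock.

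Could something else set the rate? Mammalian expression can bring along some TIMP, but all aliquots come from one purified stock, so they start with the same inhibitor load. Adsorption can be substantial at roughly 90 ng/ml enzyme, but Brij-35 limits it. Calcium stabilises the enzyme, and the EDTA controls reveal any signal that is not metal dependent. Substrate drift and bleaching also appear in the blanks.

Finally, three independent repeats may miss a loss of a few percent, but should reveal one large enough to change how we store the stock. We find little risk of a misleading result, and she should go ahead as it stands.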